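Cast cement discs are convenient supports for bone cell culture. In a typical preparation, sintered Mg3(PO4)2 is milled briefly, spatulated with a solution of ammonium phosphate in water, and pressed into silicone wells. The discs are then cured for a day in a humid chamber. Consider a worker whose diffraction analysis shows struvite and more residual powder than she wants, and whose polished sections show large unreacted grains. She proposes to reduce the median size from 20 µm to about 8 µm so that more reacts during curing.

Before changing particle size, establish how water reaches the grains. A premixed glycerol paste contains none and sets only as water moves in from its surroundings. Fine powder appears to impede that exchange, so it can yield dittarmite, with one crystal water, in place of struvite, with six, while consuming no more starting material.

These discs have their water spatulated through them before casting. Setting does not wait on any exchange with glycerol, and the ordinary reasoning about surface area applies. The worker should proceed with her proposal.

She should mill part of the same sintered batch, confirm its size by laser diffraction in isopropanol, and cast discs from both powders with the same solution, mixing ratio and curing time. Rietveld refinement will then show how much the residual Mg3(PO4)2 has fallen. The usual practical limits remain. Finer powder shortens working time and may stiffen the mix, and reaction cannot exceed what the available solution allows. She should keep the finer grade if it reduces the residue and still fills the wells cleanly.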